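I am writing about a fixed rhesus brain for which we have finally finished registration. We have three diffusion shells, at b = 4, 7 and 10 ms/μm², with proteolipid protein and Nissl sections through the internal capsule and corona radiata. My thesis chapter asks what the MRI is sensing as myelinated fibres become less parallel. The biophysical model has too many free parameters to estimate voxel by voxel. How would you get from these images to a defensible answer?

Build the chapter around this comparison: how does the signal differ between voxels that have equal myelin and cell content but different fibre alignment?

**Start with the slides.** Calculate area fraction and structure tensor dispersion for each stain and plot them against one another. If myelin falls as its dispersion rises, a simple dispersion slope will contain a density contribution. Since either change reduces anisotropy, the two are told apart mostly by the spherical mean. Expect even a modest contamination of the mean to favour axons giving way to extra-axonal space.

**Estimate the effects together.** Your three shells yield six responses, an l=0 mean and an l=2 anisotropy apiece. Regress these on all four centred stain metrics simultaneously, with an intercept for the baseline. This choice can reverse your conclusion. Scale each metric's coefficients by its 0.1th to 99.9th percentile interval to give Δy, and obtain its covariance C from a voxel bootstrap.

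**Generate the alternatives.** Take about 20,000 draws from priors appropriate to fixed rhesus white matter. Apply a small step to each parameter, with equal and opposite steps for pairs of fractions. Train a mapping from baseline signal to the derivative's mean μ and covariance Σ.

**Rank them.** Use Δy ~ N(aμ, a²Σ + C), integrating out the magnitude a while permitting increases and decreases. Convert the scores to probabilities that add to one.

**Prepare for your examiners.** Show the one-metric analyses beside the joint one, as disagreement exposes overlap between metrics. The evidence for such reversals is still slim, so let your data decide. Show predicted and observed patterns with chi-squared distances as well. If orientation dispersion is the explanation, all three mean terms should stay near zero change. Leave any badly matched effect unexplained, whatever its probability. Acknowledge that you tested single changes or swaps only, and had no stain for unmyelinated axons.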